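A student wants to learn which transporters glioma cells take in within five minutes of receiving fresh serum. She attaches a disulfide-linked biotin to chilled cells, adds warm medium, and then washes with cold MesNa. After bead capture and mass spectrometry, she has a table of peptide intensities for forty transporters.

Five minutes leaves most label outside, where stripping can be incomplete. With fraction f internalized and fraction r of outside label surviving, signal equals f + r(1 − f). Small f therefore lets background dominate. Measure r in never-warmed, stripped cells, and estimate f from the increase on warming. If the second term matters, shrink it by blocking intact cells with free streptavidin, washing thoroughly before lysis. Then deduct a matching never-warmed control from every peptide. Results vary across laboratories, so verify that blocking removes surface signal and spares the internal pool.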